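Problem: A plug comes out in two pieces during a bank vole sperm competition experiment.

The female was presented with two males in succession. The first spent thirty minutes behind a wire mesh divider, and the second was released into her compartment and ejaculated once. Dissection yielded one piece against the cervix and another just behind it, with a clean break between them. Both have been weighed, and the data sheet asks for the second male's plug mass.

Solution: Add the two masses and enter the total for the second male.

Two pieces are hard to attribute when two males have ejaculated, because the cervical piece can hold material from both, however clean the break looks. Individual masses then have to be left missing. Here the first male stayed behind mesh and deposited nothing, so this was a single mating and both pieces have the same source. Note that the plug broke, check that you collected all of it, and include it in the analysis as usual.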